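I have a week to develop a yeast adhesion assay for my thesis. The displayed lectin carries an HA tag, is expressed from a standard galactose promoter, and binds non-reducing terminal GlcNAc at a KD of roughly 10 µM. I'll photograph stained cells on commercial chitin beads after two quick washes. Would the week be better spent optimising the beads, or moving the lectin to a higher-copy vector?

Both options aim to increase the number of bonds, so ask which side limits it. Your ligand is a minor group surrounded by tightly packed polymer. When such groups are screened by their neighbours, a generous supply of binder may still find very few. Nanoparticle chemists see this when sparse ligands sit level with a dense coating: most particles stay empty despite excess high-affinity protein, probably because the coating gets in the way.

Your equivalents are the lone non-reducing end of each chain and the crystalline chitin around it. Extra lectin is unlikely to help if a cell cannot touch several ends at once. You might finish the cloning, see bare beads, and abandon a sound construct.

Work on the beads. Even with good display and your affinity, untreated ones can give no specific adhesion, apparently because accessible ends are too sparse. Partially digest them with Trichoderma viride chitinases to cut new ones. You will have to find the conditions, so begin with 0.1–1 mg/mL at pH 6 and 25 °C, removing samples at 15, 60 and 240 minutes. Wash each well, run untreated beads alongside, and keep the lightest digestion that leaves whole beads and clearly distinguishes displaying from non-displaying cells.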